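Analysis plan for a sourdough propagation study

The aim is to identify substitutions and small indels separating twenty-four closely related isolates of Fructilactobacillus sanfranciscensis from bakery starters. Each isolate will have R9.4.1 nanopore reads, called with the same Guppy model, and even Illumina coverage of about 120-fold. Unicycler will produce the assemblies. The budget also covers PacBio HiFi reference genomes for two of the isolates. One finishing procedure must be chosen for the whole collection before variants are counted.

**Rationale.** The obvious procedure is to polish, meaning correct the assembly against reads, with the Illumina-based tool NextPolish alone. In closely related Salmonella Newport genomes assembled by Unicycler from R9.4.1 and deep Illumina reads, that leaves several times more errors than running the nanopore polisher medaka before NextPolish. Medaka itself raises errors in those genomes from tens to thousands, so its value appears only at the end. The benefit is not established for sourdough bacteria, but if it carries over, omitting medaka would leave avoidable errors that we could mistake for mutations. Since medaka takes minutes, we will choose by comparison.

**Steps.**

1. We will assemble the two isolates that have HiFi references, using only their nanopore and Illumina reads, and make two copies of each assembly.
2. One copy will receive four rounds of NextPolish with the Illumina reads.
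3. The other will receive one round of medaka, with the model matching our Guppy settings, and then the same four NextPolish rounds. Its intermediate state will play no part in the choice.
4. We will align each pair of finished copies with MUMmer and list every disagreement.
5. We will judge each site against that isolate's highly accurate HiFi reference, ignoring poorly supported regions.
6. Should a reference be unavailable, we will try inspecting both read sets at each site. Within runs of one base, where nanopore reads often err, we will favour uniquely aligned Illumina reads.
7. We will total the errors for each version, expecting even the better one to contain a few.

**Decision.** If most disagreements cannot be resolved, we will exclude those sites from comparisons between isolates. If the medaka version ties or loses, the collection will receive NextPolish alone. If it is right at most sites, the other twenty-two isolates will receive one medaka round followed by four NextPolish rounds.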